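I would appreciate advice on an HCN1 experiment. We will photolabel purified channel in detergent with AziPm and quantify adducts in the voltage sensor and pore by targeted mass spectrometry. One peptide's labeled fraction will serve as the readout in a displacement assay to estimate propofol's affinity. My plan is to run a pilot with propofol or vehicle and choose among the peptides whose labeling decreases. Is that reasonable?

Yes, require that decrease. Dropping unprotected adducts is a risk when the goal is to discover binding sites. In detergent-solubilized HCN1, for example, S6 labeling is not clearly reduced by propofol despite lying beside a probable propofol site. Your peptide, however, has to report displacement. A signal that propofol does not lower cannot supply a displacement curve, however interesting its location.

Run the pilot in replicate with 10 μM AziPm and either 1 mM propofol or matched vehicle. Keep peptides that are measured reliably and whose labeling falls clearly beyond replicate scatter. The voltage sensor is a sensible place to look, since protection does occur there.

Next, titrate AziPm at 3, 10, 30 and 100 μM and choose a concentration that gives a dependable signal below saturation. Hold probe, detergent, vehicle and irradiation constant while varying propofol. The fitted midpoint depends on probe concentration, so account for probe competition before quoting an apparent affinity.

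Leave the unprotected peptides out, and build the assay on the best-measured protected one.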